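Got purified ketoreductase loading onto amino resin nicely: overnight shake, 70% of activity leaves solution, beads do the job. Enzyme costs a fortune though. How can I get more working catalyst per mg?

Start by measuring how much of the activity that leaves solution actually shows up on the beads. The 30% left behind offers at most about a 1.4-fold gain, while bound enzyme often expresses half its activity or less, so the larger saving may be there. Assay the starting solution, supernatant, washes and washed beads under the same conditions, alongside enzyme shaken overnight without resin.

Measure protein in the liquids too, blanked against buffer shaken with resin. Shaking with a carrier can inactivate dissolved enzyme even when the control is stable, so 70% may overstate binding. Barring precipitate, the missing protein is what bound. Multiply it by the starting U/mg to get the activity the beads should ideally show.

If the beads express poorly against that, my first move would be a loading series, say 2, 5, 10 and 20 mg of enzyme per gram, using 50 mg portions of resin. Choose on bead activity per mg of enzyme offered. Lighter loading usually captures more and reduces diffusion limits, at the cost of extra resin. If crushing the beads raises their activity, use smaller particles, and check that the cofactor concentration isn't limiting.

If the resin-free control loses activity or the supernatant's U/mg falls, shorten the loading and keep it cold. Sample at 1, 2, 4 and 8 hours, and stop when bead activity levels off. Use gentle rotation, provided bead activity doesn't suffer, and try 10% glycerol with 0.5 mM of the appropriate cofactor for protection.

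If both hold steady but even lightly loaded beads perform poorly, suspect the attachment chemistry. If you activate with glutaraldehyde, try 0.2 to 0.5% and wash thoroughly before adding enzyme. Load in roughly 20 mM phosphate near pH 7, avoiding Tris and other competing amines. For a His-tagged enzyme, a metal affinity carrier is a good alternative that often retains more activity, though it can leach. Epoxy resin is worth a small trial if you need covalent attachment.

To recover the remaining 30%, put the supernatant straight onto a little fresh resin, or top it up for the next batch once you've checked its activity per mg.

Finally, compare your best two preparations over five or more reaction cycles. Total product per mg of enzyme purchased is what sets your cost, and doubling the number of reuses saves more than capturing that 30% would.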